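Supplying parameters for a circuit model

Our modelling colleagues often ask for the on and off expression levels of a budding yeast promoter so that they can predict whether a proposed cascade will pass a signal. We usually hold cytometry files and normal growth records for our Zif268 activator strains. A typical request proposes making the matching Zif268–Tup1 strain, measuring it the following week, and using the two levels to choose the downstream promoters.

These levels come from growing cultures, so the model depends on a repressor that cells tolerate.

1. Build TetR–Tup1 instead. Zif268–Tup1 can prevent pickable colonies even at moderate expression, probably through off-target silencing, which activator growth records cannot reveal.
2. Insert four tet operators into the target promoter so that TetR can bind.
3. Confirm colonies within three days before promising numbers, because tolerance can vary between strains.
4. Measure the modified promoter with and without repressor, since operators can alter expression. Send those levels, and have the cascade modelled around TetR.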